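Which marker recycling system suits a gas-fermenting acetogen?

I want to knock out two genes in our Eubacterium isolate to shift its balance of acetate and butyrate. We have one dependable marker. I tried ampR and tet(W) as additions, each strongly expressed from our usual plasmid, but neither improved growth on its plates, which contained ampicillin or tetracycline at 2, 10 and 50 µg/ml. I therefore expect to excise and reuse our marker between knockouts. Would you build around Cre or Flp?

Retest ampR with carbenicillin, and both genes in liquid culture, before building either system. You only need recycling if you really have just one marker, and a single drug per gene on agar cannot establish that. In E. limosum, ampR can support selection on carbenicillin plates even when ampicillin plates show nothing.

Pour carbenicillin at 5, 10, 15, 20, 25 and 35 µg/ml, with parent and carrier sharing each plate. The useful range may span less than a doubling and sit entirely between your 10 and 50. In broth, titrate each antibiotic independently, beginning at 0.5 µg/ml. You want a concentration at which only the carrier grows. Wherever the two stop together, add doses just below.

Try lower tetracycline doses on agar as well, and if tet(W) still fails, substitute tet(M).

These leads come from limited work and may not transfer to your isolate. Confirm any window by recovering verified transformants while a no-DNA plate remains empty, and recheck it after integration, since a single copy may protect less. With two working markers, you can skip the recombinase.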